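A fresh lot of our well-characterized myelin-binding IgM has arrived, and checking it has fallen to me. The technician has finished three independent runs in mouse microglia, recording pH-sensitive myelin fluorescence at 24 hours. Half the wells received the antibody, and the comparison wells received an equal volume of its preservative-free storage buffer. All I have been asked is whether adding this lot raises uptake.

Can I trust the denominator? I would worry if it were an isotype IgM, which can lower uptake and make an inactive lot look effective. These comparison wells contain only matched buffer with the cells and myelin, so they already measure basal uptake. The ordinary treated-over-control ratio answers the question. I'll subtract background, form that ratio for each run and calculate a confidence interval from the three log ratios. If the back-transformed interval sits above 1, I'll record that this lot raises uptake.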